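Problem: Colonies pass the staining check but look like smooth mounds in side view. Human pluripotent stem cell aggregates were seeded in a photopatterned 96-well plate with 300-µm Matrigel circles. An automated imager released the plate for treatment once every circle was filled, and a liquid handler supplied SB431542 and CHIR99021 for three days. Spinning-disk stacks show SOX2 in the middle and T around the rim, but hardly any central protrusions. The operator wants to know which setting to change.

Likely cause: The imager releases the plate too late. Islands that are confluent when induction begins mostly become domes, whereas those with some matrix still exposed usually protrude. The staining check misses this because confinement generally produces a SOX2 center and a T edge in both kinds of colony.

Remedy:

1. Seed a fresh plate with aggregates, feed the next morning and image that afternoon.
2. Have the software calculate coverage as cell-covered area divided by island area.
3. Change the release rule so that treatment starts when most islands are at least about half covered and still show bare matrix. If they are already full, reseed with fewer cells.
4. Dispense 10 µM SB431542 and 3 µM CHIR99021 for three days, with daily medium changes. Expect the center and edge to segregate on day two and upward growth to follow during day three.
5. Score confocal side views separately from markers. Count a localized rise above a flat base as a protrusion, and a curve spanning the whole colony as a dome.
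6. If organoids are wanted, detach protruding colonies gently without enzymes. Culture them individually in low-attachment wells with 20 ng/mL bFGF for six days.

Calibration: The density effect is a largely qualitative observation, mainly from one cell line, and the best coverage is not precisely known. Induce separate wells at roughly 50%, 70% and 90% coverage alongside a confluent control. Set the release rule by protrusion frequency and height on day three. As long as islands remain subconfluent, more cells tend to give longer protrusions.

If wide doughnuts appear: Verify the pattern diameter. Central protrusions form on 200–350 µm islands, while 500–700 µm islands give doughnuts. Radial marker patterning occurs at all of these sizes, so it cannot confirm the diameter either.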